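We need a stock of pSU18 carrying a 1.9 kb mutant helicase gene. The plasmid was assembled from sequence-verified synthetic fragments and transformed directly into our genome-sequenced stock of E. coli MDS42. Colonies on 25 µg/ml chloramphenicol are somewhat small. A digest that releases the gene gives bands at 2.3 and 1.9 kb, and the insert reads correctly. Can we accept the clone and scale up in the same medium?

The decision follows from how the bands arise. A miniprep samples the plasmids in whichever cells multiplied under selection. Cutting at both ends of the gene divides each molecule in two, so total size equals backbone plus insert. Here the design predicts 2.3 + 1.9 = 4.2 kb, as observed.

For another form to take over, it must first arise and then give its cells an advantage. Small colonies suggest a burden, so an advantage is plausible. In pSU vectors with burdensome inserts, routine chloramphenicol can favour molecules that have gained IS10 just upstream of cat, probably because they confer better resistance. That would give a backbone of 2.3 + 1.3 = 3.6 kb beside an unchanged insert. It is the reason for selecting such constructs at about 10 µg/ml in hosts that carry the element.

That route needs a source of IS10, however. MDS42 was built to lack insertion sequences, this stock has been sequenced, and the DNA has passed through no other host. The antibiotic cannot select for the movement of an element that is absent, so there is no reason on that account to lower the dose.

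Ordinary deletions and point mutations remain possible, and the usual procedure covers them. First, keep some of the verified miniprep and freeze the clone. Second, inoculate a starter from a fresh colony at 25 µg/ml and dilute it once into the production culture at the same concentration, since fewer generations give mutants less time to spread. Third, purify the plasmid and digest it beside the saved DNA, expecting the same two bands. Finally, sequence the gene in the finished stock, because a gel cannot show a base change.

If those checks agree with the design, accept the stock and use it.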